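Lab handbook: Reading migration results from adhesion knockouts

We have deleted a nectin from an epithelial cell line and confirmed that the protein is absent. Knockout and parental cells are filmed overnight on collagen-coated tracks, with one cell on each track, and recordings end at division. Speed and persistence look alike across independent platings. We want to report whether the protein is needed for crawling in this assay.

1. **Check whether cells touch.** A uniform knockout can hide an adhesion protein's role in neighbor exchange, because competing junctions may stay balanced when every cell loses it. That situation calls for mosaics scored by cell position. Here each track holds one cell, so there are no cell-cell junctions to compete. Use the ordinary comparison of knockout and parental cells.
2. **Apply identical tracking rules.** Use the same frame interval and exclusion criteria for both lines, since both affect measured speed.
3. **Summarize each independent plating.** Cells on one slide share conditions, so treat the plating as the replicate.
4. **Estimate the difference.** Subtract the parental mean from the knockout mean within each plating, and report the average difference with its confidence interval. The interval shows how large an effect you could have missed.
5. **State the result.** If the intervals exclude changes large enough to matter, write that the protein is dispensable for normal speed and persistence of single cells on collagen. This claim needs no mixed cultures.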